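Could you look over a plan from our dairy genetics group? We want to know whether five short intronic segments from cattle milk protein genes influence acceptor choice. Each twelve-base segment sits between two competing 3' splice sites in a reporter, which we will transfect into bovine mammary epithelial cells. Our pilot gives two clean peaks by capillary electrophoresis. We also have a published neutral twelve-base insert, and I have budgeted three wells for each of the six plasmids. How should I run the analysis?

Spend more of the budget on different controls before you transfect. A published insert may have been cleared only of exonic signals, leaving room for a short intronic element. Between competing sites, such elements tend to reduce use of the intron-proximal acceptor. A cattle segment that did the same would then score as having no effect, and an inert one would appear to enhance that acceptor. Here is what I would do.

Assemble six to nine unrelated twelve-base controls, counting the published one. Check each, together with its vector junctions, against exonic enhancer, exonic silencer and conserved intronic motif lists. Search whole families, because a single representative misses variants.

If you have no intronic list, derive one from mammalian alignments that include cattle. Tally words of five to seven bases within the 400 intronic bases on either side of internal exons. Keep words whose conservation exceeds that of equally long words in a chi-squared test, at Bonferroni-corrected p below 0.001.

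Run the whole panel beside your segments in triplicate. Do not economize here, since an insert can pass every search and still alter splicing.

Convert the peaks to distal / (distal + proximal) and inspect the controls first. Move one out of the baseline only when it has a motif match and the predicted shift, and document the decision. Show any odd control that you cannot explain.

Average the rest and compare each segment with that value by t test at p below 0.01. A shift no larger than the differences among controls is unconvincing, however closely the wells agree. Then substitute the most suppressive retained control for the average, and mark which calls hold.

The expected direction rests on limited evidence from human cells, mostly with duplicated motifs, so let your panel show what happens in bovine cells. Effects on the milk protein transcripts themselves will need separate experiments.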